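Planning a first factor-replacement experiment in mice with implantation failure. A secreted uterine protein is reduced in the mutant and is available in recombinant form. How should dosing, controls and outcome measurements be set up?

Start with a short course timed to the protein's normal peak, comparing protein and vehicle in mutant littermates. Counting the plug as day 1, that usually means day 4 for a receptivity factor.

- Without published dosing, pilot 1, 5 and 20 µg intraperitoneally in three mice each, morning and late afternoon. Use bioactive, low-endotoxin protein in 100 µl PBS.
- Confirm delivery by checking a downstream signal in the uterus one to three hours after injection.
- For the main experiment, randomize eight to ten mutants each to protein or vehicle, alongside vehicle-treated control females. Use fertile wild-type males, and add protein-treated controls if possible to detect harm.
- On day 5, inject 100 µl of 1% Chicago Blue intravenously and count sites blind about three minutes later. Flush uteri without sites, since recovering blastocysts confirms failed implantation.
- Analyze the proportion of females implanting and sites per female. Check COX2 and histology, then follow a second cohort to day 8 or term if rescue works.

If day 4 dosing fails, check timing. A weak progesterone response can delay receptivity, so a factor such as LIF may arrive too early. The lag is uncertain, so measure Ihh and Hdc on days 4 and 5 against day 4 controls. If they start low and recover, give protein or vehicle on day 5 and score both on day 6.

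If the protein binds matrix or systemic dosing gives no signal, inject 2 to 5 µl into one horn early on day 4, with vehicle in the other. Injection itself can disturb implantation or induce decidualization, so confirm that sites contain embryos. Use single-use aliquots from one lot throughout.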